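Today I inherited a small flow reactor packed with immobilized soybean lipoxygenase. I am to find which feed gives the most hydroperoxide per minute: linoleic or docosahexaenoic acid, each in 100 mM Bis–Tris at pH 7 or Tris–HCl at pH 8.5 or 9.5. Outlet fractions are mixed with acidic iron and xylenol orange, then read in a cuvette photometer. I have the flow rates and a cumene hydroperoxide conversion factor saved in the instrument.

That saved factor assumes that a micromole of product gives equal color in all six feeds. I can't assume so, because each fraction carries its buffer into the cuvette. Even with acid in great excess, the response in Tris can roughly double between pH 8 and 10. I could end up choosing the most alkaline feed merely because it develops more color, and collecting more fractions would never expose the mistake.

My main job is therefore to calibrate in each feed buffer at its working pH.

1. I'll set aside some of each buffer batch and use it, at the feed concentration, for a blank and a cumene hydroperoxide series. Phosphate stays out of the system because it binds iron.
2. I'll make fresh reagent with 2.0 mM ferrous sulfate, 0.29 mM xylenol orange and 440 mM perchloric acid in 9:1 methanol/water.
3. I'll pass each feed over enzyme-free support to get its control.
4. For the cuvettes, I'll scale the usual 30 µL plus 150 µL to 200 µL of standard, fraction or control plus 1,000 µL of reagent. Each gets 15 minutes at room temperature before reading at 570 nm.
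5. I'll fit three separate lines, expecting linearity up to roughly 100 µM. Stronger fractions and their controls get diluted in their own buffer.
6. I'll subtract the control absorbance, divide by the matching slope and undo any dilution.
7. The products also differ. Cumene standards may understate linoleic hydroperoxide by about a fifth and docosahexaenoic hydroperoxide by nearly half. I'll run both products beside cumene in my buffers and multiply by (cumene slope / product slope).
8. Since the buffer effect is thinly documented, and only for cumene hydroperoxide, I'll verify that separately prepared product solutions of known concentration read correctly in each buffer.

Then I can multiply concentration by flow rate and rank the feeds.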